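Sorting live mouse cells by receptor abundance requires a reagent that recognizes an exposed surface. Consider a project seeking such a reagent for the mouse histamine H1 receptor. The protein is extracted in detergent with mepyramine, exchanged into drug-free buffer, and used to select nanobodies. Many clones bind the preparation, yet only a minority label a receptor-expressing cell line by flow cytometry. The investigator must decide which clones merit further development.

Failure to label untreated cells does not locate an epitope. Some extracellular nanobodies bind appreciably only when a particular ligand occupies the receptor, for instance because they contact both molecules. The required partner is often the purification ligand, even when it was washed out before selection.

Each clone should therefore be tested with vehicle, mepyramine, an agonist, and at least two additional antagonists of varied structure. Vehicle and mepyramine are the essential pair, and a related antihistamine is no substitute.

Cells receive ligand for 30 minutes at 4°C, usually at 10 µM, although weak ligands such as histamine require more. An equal volume of 500 nM nanobody is then added for one hour. Every subsequent solution must contain enough ligand to hold occupancy near 99%. Among cells positive for a separate surface tag, a signal fivefold above ligand-matched, receptor-negative controls is a reasonable initial cutoff.

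Clones recovered this way need their partner ligand during sorting. Recovery may be modest when intracellular binders dominate, and consistently negative clones should next be examined in permeabilized cells.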